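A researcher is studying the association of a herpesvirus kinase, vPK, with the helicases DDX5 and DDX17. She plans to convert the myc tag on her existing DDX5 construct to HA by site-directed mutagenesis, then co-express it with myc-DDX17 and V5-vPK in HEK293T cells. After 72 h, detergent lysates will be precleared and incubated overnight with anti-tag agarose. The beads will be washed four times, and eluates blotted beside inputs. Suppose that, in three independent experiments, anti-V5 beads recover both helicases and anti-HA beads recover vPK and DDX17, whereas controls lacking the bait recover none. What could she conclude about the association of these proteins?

She could conclude that vPK associates with both DDX5 and DDX17, and that DDX5 also associates with DDX17, in lysates of cells expressing the tagged proteins. The results are consistent with a complex containing all three, although they do not prove that one exists.

The anti-V5 pull-down places each helicase with vPK, and the anti-HA pull-down confirms the association between vPK and DDX5 from the opposite direction. The empty controls show that recovery depends on the bait, so sticking to the agarose or antibody does not explain it. Agreement across three experiments shows that the pattern is reproducible.

Could changing myc to HA have altered how DDX5 binds vPK? Both tags are peptides of about ten residues, placed at the same position on a protein of roughly 600, so the exchange is unlikely to affect folding or a binding surface. The most plausible harm would be loss of binding, yet HA-DDX5 associates with vPK in both directions. To mislead her, the HA peptide would have to create a binding site of its own, which is improbable, especially as the closely related DDX17 is recovered with a myc tag. The swap does not change the interpretation, and it lets her distinguish two helicases of similar size.

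The wording of the conclusion follows from what co-immunoprecipitation measures. Each pull-down collects all complexes containing its bait, so a mixture of the three possible pairs would give the same bands as one three-protein assembly. Partners can also be linked through other proteins or RNA. Claiming a single complex would take sequential immunoprecipitation, and claiming direct contact would take purified proteins. Her present data support reporting that vPK reproducibly co-immunoprecipitates with both helicases, with reciprocal confirmation for DDX5.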